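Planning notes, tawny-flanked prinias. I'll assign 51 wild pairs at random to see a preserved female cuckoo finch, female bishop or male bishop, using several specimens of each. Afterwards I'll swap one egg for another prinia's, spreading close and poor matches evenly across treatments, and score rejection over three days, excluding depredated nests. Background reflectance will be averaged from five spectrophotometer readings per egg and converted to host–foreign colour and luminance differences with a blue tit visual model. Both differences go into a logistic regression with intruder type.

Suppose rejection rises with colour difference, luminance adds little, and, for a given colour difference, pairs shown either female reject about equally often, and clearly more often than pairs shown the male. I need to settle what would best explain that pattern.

If I imagine being the prinia, I return to my nest and find a streaky brown bird beside it, or else a conspicuously different male. I scold it, it disappears, and soon afterwards one of my eggs has changed. Over the following visits I have to decide whether that egg is mine. Rejecting risks losing my own egg, so it pays to be stricter when I have just seen a likely parasite.

Would that state last until rejection is scored? The immediate alarm will fade within minutes, but the bird only needs to remember the encounter while inspecting her clutch, and many decisions will come well before day three. Forgetting would also make the treatments converge, whereas I am supposing that they differ. The disturbance of the swap is common to all groups.

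My other concern is that I am describing her view through a blue tit's eyes. If prinias were violet-sensitive, I would misestimate some colour differences, particularly at short wavelengths. To create the intruder effect, however, that error would have to conceal substantially worse matches in both female groups than in the male group. Random assignment and evenly spread matches make that unlikely. The two visual models should also rank these eggs similarly, since much of their pigment variation lies at wavelengths both kinds of eye see well. I would expect a slightly different colour slope and the same treatment pattern.

My best explanation is that prinias judge eggs mainly by colour, among the cues I measured, and reject at a smaller mismatch after seeing something resembling a female cuckoo finch. The harmless female bishop triggers the same shift because they apparently fail to distinguish her from the parasite. That fits aggressive mimicry of female bishops, met by a generalized host defence, although this experiment alone cannot establish how the resemblance evolved.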